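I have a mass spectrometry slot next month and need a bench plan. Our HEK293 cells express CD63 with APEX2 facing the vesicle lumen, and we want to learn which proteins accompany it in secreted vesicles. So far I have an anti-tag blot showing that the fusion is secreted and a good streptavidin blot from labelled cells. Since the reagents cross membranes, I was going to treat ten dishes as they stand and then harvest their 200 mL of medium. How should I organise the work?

Harvest first, and do the labelling on an intact vesicle pellet. Treating whole dishes can produce well-labelled cells alongside an essentially blank vesicle lane, despite good packaging of CD63-APEX2. Later concentration will not fix that. The dilution of vesicles in medium may be responsible, although peroxide consumption and radical quenching are also possible.

1. Grow the cells for about 48 hours in medium with vesicle-depleted serum. Collect it before any labelling reagent goes in, and label the monolayers on their own.
2. Spin at 300 × g for 10 minutes, then 2,000 × g for 20 minutes. Skip any 10,000 × g spin if you want the larger vesicles.
3. Ultrafilter your 200 mL to roughly 20 mL, and bring the vesicles down by polymer precipitation.
4. Cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute. Change solutions very gently so that the pellet stays put.
5. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA containing those quenchers.
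6. Probe about 25 µg per lane with streptavidin-HRP, and capture proteins for mass spectrometry on streptavidin beads. Expect a strong eluate and faint flow-through.

Before using your slot, make sure the smear clearly exceeds that of a pellet given no peroxide. Your cell blot cannot answer this, and support for the procedure is qualitative and narrow. Also confirm that the preparation contains the fusion, Alix and CD81 but lacks calnexin. If the fusion is weak, look for pellet loss and start with more medium.

Take an unlabelled pellet through the pulldown too, since polymer brings down contaminants. Report hits as candidates for co-packaging, because a labelling radius near 20 nm covers too much of a small vesicle to demonstrate binding to CD63.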